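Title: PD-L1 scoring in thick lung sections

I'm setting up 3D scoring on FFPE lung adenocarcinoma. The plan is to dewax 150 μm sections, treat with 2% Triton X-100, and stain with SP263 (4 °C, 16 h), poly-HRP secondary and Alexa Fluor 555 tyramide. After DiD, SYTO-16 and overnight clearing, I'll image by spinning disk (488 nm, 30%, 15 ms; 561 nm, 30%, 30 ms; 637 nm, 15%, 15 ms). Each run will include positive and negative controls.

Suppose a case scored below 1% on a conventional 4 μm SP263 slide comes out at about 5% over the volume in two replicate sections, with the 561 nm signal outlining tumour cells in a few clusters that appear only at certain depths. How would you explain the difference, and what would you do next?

The telling detail is that the signal outlines cells in discrete clusters at particular depths. In a thick section, depth dependence raises the question of uneven reagent penetration, especially with a bulky poly-HRP secondary. However, poor penetration gives staining that fades inward from the exposed faces. It would hide positive cells and lower your score, so it would not explain a rise to 5%. Likewise, DiD bleeding into the 561 nm channel would outline cells throughout the tissue.

Assuming the controls behave, the likeliest explanation is patchy PD-L1 expression that the thin slide missed. One 150 μm section holds as much tissue as about 37 conventional slides, and a few clusters, each some tens of micrometres across, can easily lie outside a single 4 μm plane. Finding them in both replicates supports this. Tyramide amplification can also reveal weak staining, so the two percentages are not strictly interchangeable.

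Next, I would record the cluster depths, re-embed the tissue and cut 4 μm sections through both positive and negative levels. Run the standard SP263 assay on these, with adjacent H&E so that a pathologist can confirm that the stained cells are tumour cells rather than macrophages. I would expect the cluster levels to score above 1% and the intervening levels to resemble your original slide. Because 1% is a treatment threshold, any reclassification should rest on that validated assay.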